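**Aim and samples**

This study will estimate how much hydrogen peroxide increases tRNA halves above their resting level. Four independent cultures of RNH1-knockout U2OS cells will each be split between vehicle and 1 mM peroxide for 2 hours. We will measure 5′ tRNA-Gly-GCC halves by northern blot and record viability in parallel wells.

**Analysis**

We will compare peroxide directly with vehicle within each culture, using the ratio of halves to full-length tRNA. Peroxide gives little or no cleavage in U2OS cells that retain the RNase inhibitor RNH1, where menadione is the better default, subject to a local check because labs' findings conflict. Our cells lack RNH1, and peroxide alone does increase halves in that background. No substitute or second stressor is needed. We will proceed with peroxide and report the mean paired difference with its 95% confidence interval.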